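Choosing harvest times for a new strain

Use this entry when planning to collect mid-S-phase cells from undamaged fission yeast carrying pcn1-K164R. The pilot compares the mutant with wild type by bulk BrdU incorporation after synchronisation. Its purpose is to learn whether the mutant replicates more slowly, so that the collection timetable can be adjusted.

1. Confirm the purpose. Blaming slowness on lost ubiquitylation is risky, because K164R slows bulk replication while deleting the ligase Rad18 does not. Reports vary between labs, so check that claim with rad18Δ and the double mutant. A timetable, however, holds whatever the cause.
2. Run just wild type and K164R, since their timing is all you need.
3. Sample independent cultures until incorporation plateaus, so that you capture both a late start and a slow rise.
4. Harvest each strain at the midpoint of its own curve.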